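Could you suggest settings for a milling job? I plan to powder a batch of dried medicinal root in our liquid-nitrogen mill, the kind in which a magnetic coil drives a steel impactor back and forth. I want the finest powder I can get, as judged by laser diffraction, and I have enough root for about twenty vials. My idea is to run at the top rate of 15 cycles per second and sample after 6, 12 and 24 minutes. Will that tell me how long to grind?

Choose the rate first, because a time course at top speed could level off well short of the finest powder available. Dried ginseng in a SPEX 6875D comes out about twice as coarse at 15 cycles per second (CPS) as at 10, and further grinding does not close the gap. Other roots and mills may have a different optimum, so spend eight vials finding yours.

Weigh equal loads from your batch and mill two each at 8, 10, 12 and 15 CPS, in mixed order. Give each four 3-minute cycles, with 5 minutes of precooling and 1 minute of cooling between cycles.

Size all the powders identically. Compare the surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Compare the 90th-percentile diameter too, since it follows the coarse particles.

Adopt the rate giving the finest powder if it beats 15 CPS by more than the spread between duplicates, and otherwise stay at 15. Then run your time course at that rate and take the shortest duration beyond which size stops falling.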